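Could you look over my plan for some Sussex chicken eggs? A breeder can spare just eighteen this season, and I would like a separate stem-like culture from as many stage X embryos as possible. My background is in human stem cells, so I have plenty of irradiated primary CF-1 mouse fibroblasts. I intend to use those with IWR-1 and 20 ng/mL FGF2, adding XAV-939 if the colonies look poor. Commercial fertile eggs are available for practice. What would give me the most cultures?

Primary mouse fibroblasts are the usual choice in mammalian work, but chicken blastoderm cells mostly differentiate on them in this medium. You might get two cultures from your eighteen eggs, and adding XAV-939 would not fix that. Switch to STO feeders, on which most embryos should give colonies.

Inactivate STO for two hours with 10 µg/mL mitomycin C, wash, and freeze aliquots. Thaw onto 0.1% gelatin in 24-well plates the day before dissection. Seed one gently dispersed area pellucida per well, with both inhibitors from the outset. Cut FGF2 to 4 ng/mL, as your dose makes passaging harder. Replace the medium daily, then split onto fresh STO on day two or three, using Accutase for five to seven minutes.

Rehearse with the commercial eggs to check your feeder batch and inhibitor doses, because this advice has support from only one laboratory and breed. Confirm colonies with SSEA-1, POUV, SOX2 and NANOG. Finally, expect just several passages, so freeze early and make sure a vial recovers.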